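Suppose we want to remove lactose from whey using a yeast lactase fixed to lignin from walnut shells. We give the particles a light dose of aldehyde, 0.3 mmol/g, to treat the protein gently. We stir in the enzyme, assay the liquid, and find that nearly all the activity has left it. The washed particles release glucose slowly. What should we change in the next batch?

We should add more aldehyde, about 1.5 mmol/g. You were probably going to suggest less, because multiple bonds can distort a protein. But that reasoning assumes the space between anchors is harmless. Here it is hydrophobic lignin, and touching it probably costs more activity than extra bonds do.

To see whether the backbone binds your enzyme, reduce some carrier with sodium borohydride, wash it, and then add lactase. With the aldehydes gone, whatever sticks is adsorbed noncovalently.

Next, compare your old and new carriers at equal contact time and loading, say 5 mg protein per gram. Judge them by activity per gram of washed solid, because both may empty the supernatant while differing tenfold or more as catalysts. If activity stays poor and the reduced control binds strongly, cover the surface with something hydrophilic, such as polyethyleneimine.

The evidence for this density effect is narrow, so do run that comparison. Even after improvement, expect to lose most of the activity, and be prepared to try another carrier.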